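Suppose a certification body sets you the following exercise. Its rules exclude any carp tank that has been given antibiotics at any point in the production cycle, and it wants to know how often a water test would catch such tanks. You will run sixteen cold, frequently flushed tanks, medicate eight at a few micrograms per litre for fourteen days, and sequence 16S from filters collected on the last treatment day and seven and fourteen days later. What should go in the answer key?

Some of you will be uneasy about those later filters, and there is a setting in which you should be. Under these conditions, the antibiotic shift in the water shrinks to roughly a third within a week of stopping, and the community becomes difficult to separate from that of untreated tanks. When the job is to recognise a disturbance that is present today, the treatment calendar can overstate it, and you need to check each date against its own controls.

Now read the certifier's rule again. One course of treatment, at any time, excludes the tank. Nothing the bacteria do afterwards can alter that, so the treatment record is exactly the truth we want.

The test may well struggle with the later filters. If it does, the certifier needs to hear that, and relabelling faded samples as negative would turn real misses into apparent successes. So use the ordinary answer key. All three filters from each medicated tank are positive, all filters from the other eight tanks are negative, and you score the test on tanks it has never seen.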